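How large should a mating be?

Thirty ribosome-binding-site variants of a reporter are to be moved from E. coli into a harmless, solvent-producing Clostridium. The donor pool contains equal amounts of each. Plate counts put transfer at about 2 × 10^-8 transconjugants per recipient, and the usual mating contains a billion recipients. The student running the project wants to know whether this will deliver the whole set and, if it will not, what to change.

Each recipient acquires a plasmid with small probability e, so N recipients yield about T = Ne independent transconjugants. With k equally common variants, arrivals of each are approximately Poisson with mean T/k. A given variant is missed with probability exp(−T/k), and the chance of missing any is at most about k × exp(−T/k). Setting this to 0.05 gives

T = k × ln(20k), and N = T/e.

Thirty variants need about 192 transconjugants, or ten billion recipients. The usual mating supplies only twenty transconjugants, and their siblings add no coverage.

Now suppose a pretreatment leaves a fraction s alive and multiplies efficiency per survivor by g. Yield becomes Nesg, so treatment pays only when sg exceeds one.

The gain depends on the organism, which makes heat shock an unreliable default. For Fusobacterium animalis, limited evidence suggests roughly fourfold from 15 minutes in 12% ethanol and little from 15 minutes at 42°C. For this Clostridium, compare both with untreated cells across replicate cultures, washing before adding donors. Count survivors, choose the greatest total yield, and recalculate N.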